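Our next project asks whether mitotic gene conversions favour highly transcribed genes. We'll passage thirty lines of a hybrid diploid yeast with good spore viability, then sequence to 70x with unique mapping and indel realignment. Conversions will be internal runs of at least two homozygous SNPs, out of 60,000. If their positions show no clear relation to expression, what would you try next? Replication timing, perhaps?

Before changing the predictor, look at how events get onto your list. Very little evidence qualifies, and there are enormous numbers of places to find it. Under those conditions, occasional false alarms can make up much of a dataset. Ecologists who record every faint call or doubtful food pile as an occupied plot both overcount animals and can weaken real links with habitat.

Phantom conversions could likewise dilute a link with transcription, and you'd dismiss it wrongly. Tracts resting on fewer than ten SNPs, particularly two or three, aren't secure even at your coverage with those alignment steps. They probably include diploid genotyping errors, which neighbouring markers can share.

I'd keep runs of ten or more and assign no mechanism to the others without spore or Sanger confirmation. Check that boundary by sequencing a full tetrad from each of several lines: a true conversion should leave the same parent's alleles in all four spores. Use the smallest cutoff at and above which none fails, then repeat the expression analysis.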